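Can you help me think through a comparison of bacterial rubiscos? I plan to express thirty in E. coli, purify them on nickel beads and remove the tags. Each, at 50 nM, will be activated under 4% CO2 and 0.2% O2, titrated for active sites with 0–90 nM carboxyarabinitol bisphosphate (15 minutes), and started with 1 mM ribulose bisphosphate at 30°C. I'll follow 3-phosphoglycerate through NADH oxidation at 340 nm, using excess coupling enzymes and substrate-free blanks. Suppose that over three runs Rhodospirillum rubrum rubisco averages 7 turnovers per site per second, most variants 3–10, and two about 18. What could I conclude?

During activation, each enzyme sees roughly 1 mM dissolved CO2 and only a few micromolar oxygen. With magnesium present and that atmosphere maintained, it becomes carbamylated before meeting inhibitor or substrate, and oxygenation contributes negligibly.

It then spends fifteen minutes with a very tight-binding inhibitor, over a range that brackets its nominal concentration. For an ordinary enzyme turning over 7 times per second to read 18, sites would have to be undercounted about 2.5-fold. Incomplete binding, or displacement once substrate arrives, would instead increase the inhibitor needed, overcounting sites and lowering the apparent turnover.

After substrate addition, each carboxylation yields two phosphoglycerates. Blanks remove background NADH oxidation, inhibitor sensitivity ties the signal to rubisco, and any coupling limitation would make fast enzymes look slower. The plausible R. rubrum value also argues against a shared stoichiometric error.

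Taking initial linear slopes, the two variants can be judged faster carboxylases, at about 2.5 times the R. rubrum rate per site at 30°C under high CO2. Their CO2 affinity, oxygen discrimination and performance in air remain separate questions.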